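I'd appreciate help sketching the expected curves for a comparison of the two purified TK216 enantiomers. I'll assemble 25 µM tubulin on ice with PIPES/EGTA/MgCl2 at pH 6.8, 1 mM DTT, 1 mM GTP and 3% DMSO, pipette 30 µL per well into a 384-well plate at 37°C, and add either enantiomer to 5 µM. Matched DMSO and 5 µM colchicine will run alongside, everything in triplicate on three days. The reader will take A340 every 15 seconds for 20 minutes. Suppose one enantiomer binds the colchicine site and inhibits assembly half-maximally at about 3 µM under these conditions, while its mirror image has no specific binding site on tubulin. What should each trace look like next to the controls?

Draw DMSO as a sigmoid, with a short lag, a steep rise and a plateau within roughly 10–20 minutes. The inactive enantiomer should overlay it. The active enantiomer should show a longer lag, a shallower rise and a lower final signal, roughly 25–40% of the control increase. Colchicine should be strongly suppressed, probably near or below that trace.

At 5 µM you are only modestly above the half-maximal concentration, so a Hill slope of one to two gives about 60–75% inhibition. Colchicine-site ligands can work below the tubulin concentration because drug-bound dimers hinder nucleation and growth at microtubule ends.

Could the mirror image disturb the assay nonspecifically? With only one molecule per five dimers, and about 2.5 mg/ml protein, weak incidental binding would affect too little tubulin to shift the curve. DMSO is matched, appreciable precipitation is unlikely at 5 µM, and any compound absorbance would be a small, constant offset shared by both enantiomers. Subtract each well's starting reading, and the gap between their curves will represent stereospecific inhibition.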